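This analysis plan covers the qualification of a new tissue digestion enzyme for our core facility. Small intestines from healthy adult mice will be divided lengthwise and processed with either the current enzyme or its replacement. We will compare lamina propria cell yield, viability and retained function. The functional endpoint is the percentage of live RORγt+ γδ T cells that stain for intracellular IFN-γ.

Both digests will receive mouse IL-23 (40 ng/mL) for 3 hours at 37°C without a transport inhibitor. PMA (50 ng/mL), ionomycin (750 ng/mL) and monensin (GolgiStop, 1 µL/mL) will then be added for 3.5 hours. Without priming, even undamaged cells would appear almost entirely negative. IL-12 would undercount producers, mainly those also making IL-17A, and could conceal damage to that subset. Enzymes will be compared within each mouse on total IFN-γ+ frequency minus the monensin-only background, with double and single producers also listed separately.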